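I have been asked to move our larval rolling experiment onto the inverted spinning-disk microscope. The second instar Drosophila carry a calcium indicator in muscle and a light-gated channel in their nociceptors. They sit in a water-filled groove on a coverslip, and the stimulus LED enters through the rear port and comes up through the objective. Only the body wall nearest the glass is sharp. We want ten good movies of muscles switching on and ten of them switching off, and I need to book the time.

My first thought was twenty rolls, but where does the stimulus come from? It comes from below, the same side I can see. Larvae roll toward nociceptive input, so the muscles against the glass will usually be contracting into the C-bend while the relaxing ones are out of sight. If about 80% of rolls look like that, twenty will leave me only three or four movies of switching off.

I will therefore use the nociceptor line for onsets. For ten relaxing views, I must either book about sixty rolls or move the channel into Goro command neurons, which lie downstream and can give both views. I will start that cross now.

I will film at about 60 frames per second and label every roll twice, once for direction and once for visible phase, because an even clockwise and counterclockwise split can hide the imbalance. The two views get separate analyses.

The ratio rests on a single preparation, and stronger activation of the nearer nociceptors is only the likely cause. I will tally phases for each line on its first day, before discarding anything, and adjust the booking.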